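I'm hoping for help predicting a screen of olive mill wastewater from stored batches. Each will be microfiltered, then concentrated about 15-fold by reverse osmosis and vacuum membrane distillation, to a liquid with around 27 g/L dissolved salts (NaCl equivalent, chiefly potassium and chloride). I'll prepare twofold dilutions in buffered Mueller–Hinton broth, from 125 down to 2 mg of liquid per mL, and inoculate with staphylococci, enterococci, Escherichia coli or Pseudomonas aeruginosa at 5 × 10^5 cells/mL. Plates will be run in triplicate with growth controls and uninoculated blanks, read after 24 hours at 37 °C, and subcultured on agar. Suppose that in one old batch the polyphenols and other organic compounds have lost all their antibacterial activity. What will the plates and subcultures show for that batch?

Broth dilution was developed for small amounts of clear, soluble drug that leave the medium essentially unchanged. Your material is salty, acidic and dark, so it is worth checking whether it behaves that way at these doses.

The salt could imitate antibacterial activity, but your top concentration is 125 mg of liquid per mL, roughly an eightfold dilution. That adds only about 3.4 g/L of salts, or roughly 0.1 osmol/L, and the lowest well receives about 0.05 g/L. Inhibiting E. coli or P. aeruginosa generally takes several tens of grams per litre, and staphylococci and enterococci tolerate 65 g/L. Even with the broth's own salts, you are far below those levels, and potassium at this dose is harmless.

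Residual acidity would have to pull the broth to around pH 5 or below to prevent growth. Dilution into buffered broth makes that unlikely, and a pH reading of the top well will confirm it. Colour or precipitated broth protein could obscure turbidity in the strongest wells, but matching uninoculated blanks and the subcultures will distinguish that from growth.

You should therefore see all four groups grow at every dilution from 2 to 125 mg/mL, broadly like the growth controls after allowing for colour. Subcultures from inoculated wells should give heavy growth, while those from the blanks should stay sterile. Report both the MIC and MBC as greater than 125 mg/mL. The salts will not make this inactive batch look active.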